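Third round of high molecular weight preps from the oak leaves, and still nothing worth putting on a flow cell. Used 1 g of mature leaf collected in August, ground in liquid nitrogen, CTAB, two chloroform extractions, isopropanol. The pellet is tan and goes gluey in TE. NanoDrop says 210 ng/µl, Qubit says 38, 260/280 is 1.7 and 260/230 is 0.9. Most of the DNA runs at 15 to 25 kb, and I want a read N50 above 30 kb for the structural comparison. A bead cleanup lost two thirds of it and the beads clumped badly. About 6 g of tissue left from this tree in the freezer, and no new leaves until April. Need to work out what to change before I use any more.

Your main problem is most likely polysaccharides and oxidised phenolics coming down with the DNA, which explains the tan glue, low 260/230 and clumping beads. I'd switch to isolating nuclei before lysis, which leaves most of both behind. Trust the Qubit figure. The short fragments probably reflect oxidation and handling, and no cleanup will lengthen them.

1. Pilot with two 0.5 g portions, keeping the rest frozen. Remove the midribs and grind finely under liquid nitrogen without any thawing.

2. For one, use ice-cold sucrose nuclei buffer with spermine, spermidine, 2% PVP-40, 0.5% Triton X-100 and fresh 0.5% mercaptoethanol. Filter through 100 then 40 µm mesh, spin at about 2,500 g for 10 minutes, and wash until pale.

3. For the other, try the simpler route, which usually yields more. Wash the powder three or four times in cold 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP-40 and 1% mercaptoethanol, until the supernatant is no longer viscous.

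4. Lyse both in CTAB with 1.4 M NaCl, PVP and proteinase K at 55 °C for 30 to 60 minutes, and include an RNase treatment, since RNA may be inflating the NanoDrop reading. Extract with chloroform by slow inversion, using wide-bore tips throughout.

5. Precipitate at room temperature, keeping the salt high, and hook out the threads if possible, because spinning brings down the glue. Wash in 70% ethanol and dissolve overnight.

Scale up whichever gives 260/230 near 2, NanoDrop within about 1.5 times Qubit, and most DNA above 50 kb on pulsed-field or Femto Pulse. Then use Short Read Eliminator, allowing for losing half. If it's long but dirty, try a Qiagen Genomic-tip, practising on your old preps first.

If both pilots are clean but short, suspect the stored tissue. Try dormant buds this winter, or April's young leaves after 48 hours in the dark. Meanwhile, clean 20 kb reads would still resolve many structural variants.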